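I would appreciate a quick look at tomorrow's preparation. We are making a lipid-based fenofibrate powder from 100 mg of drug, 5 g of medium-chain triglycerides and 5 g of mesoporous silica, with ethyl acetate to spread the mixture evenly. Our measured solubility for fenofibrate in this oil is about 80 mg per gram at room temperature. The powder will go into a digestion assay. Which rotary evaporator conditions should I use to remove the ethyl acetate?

The usual first choice is 40 °C under vacuum, and it suits your mixture. It falls short when fenofibrate is deposited on silica from volatile solvent alone, where the drug can crystallize, probably before reaching the pores. That calls for atmospheric boiling, with vacuum only afterward. Your oil stays behind, however, and carries just 20 mg per gram, a quarter of what it can dissolve. The drug therefore remains in solution as the ethyl acetate leaves. Use the ordinary settings, finish drying under full vacuum, and check residual solvent before your assay.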